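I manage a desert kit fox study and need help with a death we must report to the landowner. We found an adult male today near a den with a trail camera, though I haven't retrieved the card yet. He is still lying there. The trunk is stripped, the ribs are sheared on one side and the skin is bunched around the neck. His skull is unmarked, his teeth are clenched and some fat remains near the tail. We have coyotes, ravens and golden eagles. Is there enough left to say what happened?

The clenched teeth are your best lead. A fox caught by an eagle sometimes gets a bite in, and feathers behind closed jaws are less likely to have arrived after death. They can persist when birds have eaten the fatal injuries, which may take only hours. That is why simply searching for wounds could miss an eagle kill.

Before you move him, note the position of the jaws, then ease them apart. Look between the teeth, inside both cheeks, around the tongue and down the throat. Photograph any feathers where they sit, remove them with clean forceps and keep them dry in their own envelope, away from feathers off the ground. Save foreign hairs as well, though their usefulness is unproven.

Next, take DNA samples from wound edges, and only then skin the head, neck and forequarters. Spread out that bunched skin and study its inner face over the nape and shoulders. You want punctures ringed with hemorrhage. Paired holes with crushing suggest canine teeth instead of talons.

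Recheck the bare skull, but keep eagles under suspicion even if it is unmarked. Inspect the sheared ribs for tooth marks, since eagles also cut ribs as they eat. Either way, ribs identify only a feeder. Then send the feathers for specialist or genetic identification, as they could belong to his prey or a raven.

Talon wounds that bled justify reporting an eagle kill. Eagle feathers in the mouth, with nothing indicating a different killer, justify a probable one. Feeding damage alone means undetermined, and a featherless mouth eliminates no suspect. Good fat reserves would only make starvation unlikely.

This approach rests on slim evidence from Arctic foxes, and nobody knows how often it errs in your species. Test your conclusion against the camera card, tracks and any scuffed ground. In your study totals, show eagle kills both including and excluding probable cases.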